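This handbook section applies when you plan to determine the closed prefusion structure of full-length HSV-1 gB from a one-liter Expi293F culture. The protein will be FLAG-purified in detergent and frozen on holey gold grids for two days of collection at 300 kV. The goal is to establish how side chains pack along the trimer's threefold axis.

1. Choose wild type, because it is about three-quarters or more closed and retains native packing. Do not borrow a "prefusion-stabilized" H516P or N511P plasmid, since each yields open, primed trimers. H534F also removes the closed state.

2. Reserve proline-free S392C/A527C for work that demands uniformity. This disulfide leaves no detectable open or postfusion particles, but it bends the loop containing residue 392 out of shape.

3. Express residues 31–904 behind a signal peptide and an N-terminal 3×FLAG tag. Preserve the tethering helix at roughly residues 90–105, because damaging its binding face leaves only postfusion protein.

4. Solubilize for 2 hours at 4°C in 1% DDM/CHS, pH 8.0, to release gB from the membranes, then purify and freeze it.

5. Subclassify the prefusion-like particles in 3D, because about one particle in ten will be open, in addition to a similar postfusion share. Compare the classes with both wild-type models, recognizing open trimers by their cracked apex and kink near residue 511.

6. If most particles are open, revisit extraction and processing. If most show a sealed apex and straight, tight helices, take that class to final refinement.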